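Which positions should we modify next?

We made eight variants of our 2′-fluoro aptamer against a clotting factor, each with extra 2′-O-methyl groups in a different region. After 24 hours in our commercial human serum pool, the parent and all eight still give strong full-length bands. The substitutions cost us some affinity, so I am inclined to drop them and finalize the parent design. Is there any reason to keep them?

Human sera vary so much in nuclease activity that an aptamer lasting all day in one can disappear within an hour or two in another. Your pool may be too gentle to reveal what those substitutions contribute. When nothing decays, severalfold differences stay invisible.

Get three or more independent sera that have not been heat-inactivated, and do not mix them. Rank them using pegaptanib's oligonucleotide, with PEG status and ideally end caps matching yours. Save aliquots of the most active one.

Then test parent, variants and that benchmark together in every serum, under identical conditions at 37 °C. Collect a prequenched zero, 5, 15 and 30 minutes, and 1, 2, 4, 8 and 24 hours. Fit the full-length signal to exp(−kt) and compare half-lives (0.693/k) as ratios to the benchmark, serum by serum. If everything persists, find a more active serum.

Drop the substitutions if the parent keeps up with the benchmark there and meets your required duration in ordinary sera. That criterion rests on little evidence, so replicate narrow margins and check binding after incubation.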